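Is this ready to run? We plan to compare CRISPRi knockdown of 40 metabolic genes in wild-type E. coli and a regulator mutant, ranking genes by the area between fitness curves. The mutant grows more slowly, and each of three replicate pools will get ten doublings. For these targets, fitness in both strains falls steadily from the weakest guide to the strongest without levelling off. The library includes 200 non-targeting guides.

Slower growth would ordinarily raise a worry about unequal depletion, but you are matching generations.

The other thing I looked at is that area condenses a whole range into one average. An average can bury a local difference under a long stretch where nothing differs. In CRISPRi, this happens to very sensitive genes: both strains hit the fitness floor early, and only the weakest guides separate them. Such genes need a second comparison at zero predicted strength.

That failure requires a shared floor, and your curves never settle on one. Middling and strong guides can still register a difference between the strains, so they belong in the average. Run the screen as planned and rank by area.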